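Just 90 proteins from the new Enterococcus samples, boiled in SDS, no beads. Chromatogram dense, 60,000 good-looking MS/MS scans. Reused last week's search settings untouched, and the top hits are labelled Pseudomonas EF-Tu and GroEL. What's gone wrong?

You are almost certainly searching against last week's Pseudomonas database. Reusing the settings usually carries over the FASTA, and EF-Tu and GroEL are abundant and conserved enough to share peptides between the two organisms. That would give you a few dozen proteins and leave nearly all those good spectra unassigned.

Check the FASTA name in the search log. Replace it with the UniProt reference proteome for your Enterococcus species, or the strain's own annotation if it has been sequenced, add common contaminants, and regenerate the decoys and any cached index. Check the other inherited settings too. For a typical unlabelled digest, use trypsin with two missed cleavages, fixed carbamidomethyl cysteine if you used iodoacetamide or chloroacetamide, variable methionine oxidation and 1% FDR. Search one file first. I would expect roughly 1,000 proteins or more, with no reinjection needed.

If the database already included Enterococcus, the next suspect is that you really measured Pseudomonas, through selecting last week's raw files, swapping vials or growing the wrong culture. Check the file paths and acquisition dates, then put the identified peptides through Unipept. Widely shared peptides point to the database, whereas many Pseudomonas-specific ones call for checking the culture by MALDI or 16S sequencing and the preceding blank for carryover. A simple swap should have given far more than 90 proteins, though.

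If the correct database still gives very little, run an open search in FragPipe to reveal a wrong alkylation setting, an unexpected modification or a mass offset. Failing that, de novo sequence some of the best unmatched spectra and BLAST them to see what is in the vial.

I would leave the prep alone for now. Enterococcus can resist boiling SDS, but poor lysis would not explain the Pseudomonas labels. Only if the corrected search is shallow and short of cytoplasmic proteins would I add bead beating next time, using 0.1 mm beads for about five 45 second bursts.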